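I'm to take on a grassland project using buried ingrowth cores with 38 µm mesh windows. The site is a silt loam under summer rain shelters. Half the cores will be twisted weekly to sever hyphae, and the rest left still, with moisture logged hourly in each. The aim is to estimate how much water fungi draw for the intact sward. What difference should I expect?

My first guess is that the still cores will end up drier. But both kinds lose water through an inserted surface, and the sward has no such surface. If an insert interrupts flow, whatever maintains a connection across it will seem to be adding transport, even when it only brings things back to normal.

In my case the connection would be hyphae, and the interrupted flow would be out of the twisted cores. Twisting might loosen soil contact further. Both would push my estimate upward, and I could end up crediting fungi with water that would have reached the roots unaided.

In pots, drying loam can meet mesh as though across a partial air gap, probably owing to shrinkage. I don't know that buried cores in silt loam do this, so I need baselines before I forecast a number.

I'll pack fungus-free columns of site soil at field density, some undivided and some with mesh across the middle, and twist the mesh in a further set. I'll saturate them, dry them from the top, and follow weights and potentials on both sides. Those data, a retention curve and probes outside the field cores will give me predicted inside moistures, allowing for differences in distance and drying rate. Twisted cores should follow their mesh baseline. Unless still cores dry beyond the undivided baseline, I'll report no detected extra depletion.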